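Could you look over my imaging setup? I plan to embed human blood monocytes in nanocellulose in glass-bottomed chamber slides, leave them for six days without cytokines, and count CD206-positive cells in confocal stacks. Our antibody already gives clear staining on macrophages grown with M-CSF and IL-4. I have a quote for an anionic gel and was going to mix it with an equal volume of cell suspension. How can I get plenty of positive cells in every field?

The usual approach is to buy whichever gel is sold as anionic, but that generally means carboxylate, which can cost you half your positive cells. Induction depends on which charged group the fibrils carry, however you count the cells afterward. Ask for 0.5% phosphorylated wood nanofibrils with about 0.84 mmol/g of phosphate. Sulfated fibrils are a poorer substitute still.

Drop the equal-volume mixing too, because it halves the solids and softens the matrix. Autoclave the gel for 15 minutes at 121°C. Once it is cool, use a positive-displacement pipette to combine 19 parts with one part 10× PBS, then combine 20 parts of that with one part concentrated cells. Cover with supplemented serum-free MammoCult, top up on day three, and stain on day six.

Pilot the cell density and volumes, since the recipe was developed for 96-well plates and rests on few donors. Give each donor unstimulated and M-CSF/IL-4 chambers, include a dead-cell stain, and record both the positive fraction and brightness at fixed microscope settings.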